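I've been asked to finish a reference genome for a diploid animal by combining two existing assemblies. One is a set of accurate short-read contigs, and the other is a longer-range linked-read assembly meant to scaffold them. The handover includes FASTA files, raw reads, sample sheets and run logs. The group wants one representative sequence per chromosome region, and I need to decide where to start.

These reads come from two parental chromosome sets per animal, and the export decides whether one version or both reach the FASTA. So my first job is to read the logs for the export style and number of animals.

If I find megabubbles, especially from a pool, I should expect scaffolding to make false duplicates of many or most complete BUSCOs. Checking only the contigs would mislead me, since the guide's alleles can enter as new loci. I would want one animal's pseudohap2 export instead, and only one file of the pair.

I can't take that file on trust either. I'll count duplicated BUSCOs, look for regions at half coverage, and set its length, without scaffolds under 250 bp, against a single-animal k-mer estimate. Signs of haplotigs mean running Purge Haplotigs and measuring again, while keeping duplicates that depth supports.

I don't know how strongly this affects our scaffolder. One that neither imports nor repeats sequence should be safe, and comparing BUSCO results for input and output will tell me.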